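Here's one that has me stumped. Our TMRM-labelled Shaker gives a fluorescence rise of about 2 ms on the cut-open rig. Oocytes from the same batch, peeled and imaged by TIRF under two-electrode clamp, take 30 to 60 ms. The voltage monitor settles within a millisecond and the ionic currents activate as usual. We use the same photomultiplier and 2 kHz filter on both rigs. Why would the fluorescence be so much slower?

Most likely the membrane you image is poorly clamped. TIRF sees only membrane pressed against the glass, which charges through a thin, highly resistive film of saline. Your monitor and currents mostly report the rest of the oocyte, so they look normal.

To check, focus on free membrane beside the contact using epifluorescence, where the 2 ms rise should return. Within the footprint, the edge should be faster than the centre.

For TIRF, widen that film with a thin, hydrated polymer cushion. Coat clean coverslips for 30 minutes with polyethylenimine (molecular weight 750,000, about 8.6 mg/mL in saline), rinse well and keep wet. Some lag may remain, so measure it with the fast voltage dye di-8-ANEPPS. You can also record near the edge or shrink the contact.

If free membrane is also slow, try an unpeeled oocyte to test for peeling damage, and check for software smoothing. Keep the cut-open rig for fast kinetics.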